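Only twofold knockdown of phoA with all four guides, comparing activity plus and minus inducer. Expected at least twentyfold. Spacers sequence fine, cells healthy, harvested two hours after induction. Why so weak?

Most likely you're measuring PhoA made before repression began. The enzyme is very stable, so activity per cell falls mainly through growth. Twentyfold needs at least 4.3 doublings even with perfect silencing, and two hours in low-phosphate medium may allow only one or two. Four guides giving the same result also points to a shared cause.

The next possibility is leaky dCas9, which would mean your uninduced sample is already repressed. Compare it with a non-targeting strain. If it is much lower, use that strain as your baseline, and move to a tighter promoter or weaker ribosome binding site if you need a proper off state. Less likely is poor induction, for example from glucose in the medium if dCas9 is under pBAD, in which case switch to glycerol.

For the next run, grow one or two guide strains and the non-targeting control with and without inducer for eight or more doublings, diluting to keep them growing. If you turn on native phoA by phosphate starvation, induce dCas9 in high phosphate first, then shift with inducer still present. Measure initial rates per OD, subtracting a phoA-null background if you have one.

Save pellets at two hours for RT-qPCR in case the result stays weak. Low mRNA with high activity confirms carryover, while high mRNA means checking dCas9 expression, the PAMs and that the guides pair with the nontemplate strand.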